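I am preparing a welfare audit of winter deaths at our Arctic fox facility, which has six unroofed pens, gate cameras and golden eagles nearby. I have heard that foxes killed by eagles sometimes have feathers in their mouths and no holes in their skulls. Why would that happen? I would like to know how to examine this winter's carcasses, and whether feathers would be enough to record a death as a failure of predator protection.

Both signs do occur in captive Arctic foxes killed by golden eagles, but the origin of the feathers is unsettled. The fox might have bitten the bird, or they might have come from the feeding eagle or from scavenging corvids. They are therefore not enough for your audit. As for the skull, some victims are punctured across the back of the neck and shoulders instead, probably by talons during the kill, so a skull check alone can miss them.

Collect each body quickly, photograph nearby tracks and save the footage. Record whether the jaws are shut, open them, and bag any feathers for identification, however little of the fox is left. Inspect the skull, then skin the neck and shoulders to expose punctures and associated trauma. Neither an empty mouth nor an unmarked, stripped carcass clears the eagle.

Record a protection failure where wounds, tracks and images support an eagle kill. Where you have only feathers, enter the cause as unresolved and review that pen's footage.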